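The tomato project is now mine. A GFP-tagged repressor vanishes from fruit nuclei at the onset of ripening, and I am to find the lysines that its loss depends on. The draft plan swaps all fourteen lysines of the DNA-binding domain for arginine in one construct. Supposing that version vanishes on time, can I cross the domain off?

I cannot. With histone H1.1 in Arabidopsis spore mother cells, a large folded-domain block disappears normally even though one of its substitutions alone makes the protein persist. My repressor is untested, so I will assume it could behave likewise and keep all fourteen candidates. I will rank them by ubiquitination evidence, change about six of the best to arginine, and score fruit blind beside wild type in several independent lines. If that set persists, I will split it into the top suspect alone and the remainder. I am ordering the six-site construct first.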